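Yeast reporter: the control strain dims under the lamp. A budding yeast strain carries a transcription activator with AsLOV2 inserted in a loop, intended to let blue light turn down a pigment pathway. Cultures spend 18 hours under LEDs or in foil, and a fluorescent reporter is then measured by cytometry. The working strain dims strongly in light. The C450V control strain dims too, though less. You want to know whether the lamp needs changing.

Check the control before changing the lamp. C450V prevents the flavin adduct, but it may still signal, possibly through flavin photoreduction. Over an overnight exposure, a strong switch can retain a response of tenfold or more. The lit-state mimic I532E/A536E can keep switching too.

Make Q513L (full-length phototropin numbering) your dark-state control. It disrupts the glutamine that relays flavin changes to the Jα helix. C450A is no assured remedy, because it blocks the same step as C450V.

Grow the Q513L, C450V, parent and insert-free activator strains in light and darkness, using your usual intensity for the full 18 hours. Measure plain yeast for background, and calculate (dark − background)/(light − background).

If C450V responds while the insert-free activator does not, suspect residual switching rather than lamp damage. Accept Q513L only if its ratio is near one and its output resembles the parent's in darkness, since a dead activator is also unresponsive.

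This advice rests on one construct in human cells, and reports from other labs vary, so let these yeast measurements decide.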